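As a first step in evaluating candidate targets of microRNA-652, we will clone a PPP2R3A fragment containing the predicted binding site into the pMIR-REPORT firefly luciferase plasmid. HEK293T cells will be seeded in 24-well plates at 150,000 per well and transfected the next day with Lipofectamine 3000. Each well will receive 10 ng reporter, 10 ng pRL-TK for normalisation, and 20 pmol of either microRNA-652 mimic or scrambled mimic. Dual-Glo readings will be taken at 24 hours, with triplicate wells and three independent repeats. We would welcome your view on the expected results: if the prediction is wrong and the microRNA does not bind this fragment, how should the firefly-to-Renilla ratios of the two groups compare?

This assay was developed for readily transfected mammalian cells, and it relies on working Argonaute machinery, a reporter that is not in overwhelming excess, and a normaliser that responds similarly in both groups. HEK293T cells with 10 ng of each plasmid suit it well. Your mimic is at roughly 40 nM, assuming 500 µl per well, which is an ordinary dose.

The main way you could be misled is if the mimic acted on the firefly transcript outside your insert, or changed Renilla expression. General effects on transfection, cell number or translation should largely cancel in the ratio, and the scrambled mimic matches the RNA load. A selective effect would need a functional chance site or an indirect action on one promoter. It would have to shift the ratio by roughly 20 to 30 percent to resemble convincing targeting, and nothing here makes that likely within 24 hours.

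If microRNA-652 does not bind the fragment, you should see essentially the same firefly-to-Renilla ratio in both groups, about 1.0 relative to scrambled, with perhaps 10 to 20 percent scatter. The design is sound as a first step. If you do see a reproducible drop, check the raw Renilla values and use empty-vector and seed-mutant reporters before attributing it to the site.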